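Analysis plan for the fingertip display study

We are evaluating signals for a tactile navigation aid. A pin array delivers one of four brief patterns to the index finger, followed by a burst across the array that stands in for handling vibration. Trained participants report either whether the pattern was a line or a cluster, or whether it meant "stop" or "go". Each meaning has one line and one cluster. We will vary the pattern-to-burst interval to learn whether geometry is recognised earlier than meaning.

The natural first choice is to drive all patterns at one amplitude and tune the interval to a target mean accuracy. However, the burst may erase clusters more readily than lines. Feeling nothing would then indicate "cluster" while revealing nothing about meaning, creating a false lead for geometry. Our priority is therefore to match the detection of individual patterns.

1. We will run a present/absent pilot with half the trials containing only the burst. Its position will be jittered, and patterns will be interleaved over intervals covering chance to ceiling.
2. For every participant, pattern and interval, we will calculate d′ = z(hit rate) − z(false-alarm rate) from the shared blanks and bootstrap confidence intervals.
3. At intermediate intervals, we will check whether weakly detected patterns share an answer in either task.
4. We will adjust individual amplitudes, or replace patterns, and retest. The residual gain, (c − 0.5)(b − a)/2, must be small relative to the expected effect. Here a and b are the probabilities of feeling each category, and c is the proportion of unfelt trials assigned to the first.
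5. Both tasks will use those same settings, at common intervals avoiding floor and ceiling. We will retain a detection block and tabulate errors by pattern.
6. For each participant, we will fit the probability of feeling a pattern as s = 1 − exp(−(interval/α)^β), with one α per pattern shared across tasks and a common β. Predicted accuracy is s + (1 − s)g, where g is the task's probability of guessing that pattern's correct answer. Blanks get their own curve.
7. We will compare this by AICc with a model assigning one α per task. If the pattern model wins, an accuracy gap need not imply different processing.

Support for this approach is slight and comes from vision, so the detection block will verify our match. Matching cannot equate the features each judgement requires, and U-shaped masking would need another curve.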